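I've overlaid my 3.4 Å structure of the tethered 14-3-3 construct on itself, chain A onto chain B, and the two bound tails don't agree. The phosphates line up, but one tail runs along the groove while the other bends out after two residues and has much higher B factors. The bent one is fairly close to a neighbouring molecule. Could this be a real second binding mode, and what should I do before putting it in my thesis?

It could be a real conformation in the crystal, but I wouldn't call it a second binding mode yet. Most likely the phosphate is anchored in both chains and the rest of that tail is mobile or nudged by the neighbour. Alternatively, it has been built into noise or with the wrong residues, which is easy at 3.4 Å and would also explain the high B factors.

I would work through these checks, with the first being the most informative.

1. Delete both tails, refine with simulated annealing or a small coordinate shake, and inspect the difference map. Look for continuous density near 3 sigma along the bent path. A polder map helps, but can flatter weak features.
2. Display symmetry mates. Contacts within about 4 Å suggest a packing influence. Place the straight tail into the other groove too, because a clash with the neighbour would show that the lattice forbids the usual path.
3. Check where each tail comes from. Tethered motifs can bind their own subunit, the dimer partner or another dimer, so the linker may be pulling on one. Count residues from 14-3-3's conserved C-terminal tryptophan to the phosphosite, allowing at most about 3.5 Å each.
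4. Check the register and sequence. A proline two residues after the phosphosite commonly turns peptides out of the 14-3-3 groove, so compare both tails with high-resolution structures of similar motifs. If you used PKA, a linker serine just before the motif's arginines may also be phosphorylated and bind backwards, with its phosphate in the same pocket. Suspect this if continuous connecting density is too short to hold the intended residues.
5. Refine bent, straight and truncated versions with grouped B factors and torsion NCS restraints, excluding the tails from NCS. Build any feasible linker site in both directions too, treating each groove separately. Judge by local density and geometry, since Rfree will barely respond to a few residues.

If the density doesn't return, trim to the last supported residue and describe the rest as disordered. If it does, keep it, show the omit map with the neighbour, and write something like: "The phosphate occupies the same pocket in both subunits, while the flanking residues diverge, possibly owing to crystal packing." If a linker site fits equally well, model only backbone and phosphate and call the assignment ambiguous. Mutating that serine to alanine would test it.

Any of these outcomes is fine for a thesis. Claiming a second mode would need independent support, such as another crystal form or mutations that selectively disrupt it.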